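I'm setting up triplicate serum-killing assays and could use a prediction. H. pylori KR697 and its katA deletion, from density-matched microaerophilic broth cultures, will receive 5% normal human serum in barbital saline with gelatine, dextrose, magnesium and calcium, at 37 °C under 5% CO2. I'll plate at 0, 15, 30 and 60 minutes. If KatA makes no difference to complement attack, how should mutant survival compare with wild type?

Let's start with what the colony counts contain: killing by complement, plus any death caused by the incubation itself. H. pylori is generally serum sensitive, and the calcium and magnesium support complement activation, so we expect counts to fall over the hour. How quickly will depend on the serum, including its antibody content.

We should then ask whether the mutant could die faster simply because it lacks catalase. Assuming the 5% CO2 is in air, we are exposing a microaerophile to nearly atmospheric oxygen, and one strain has lost a major peroxide defence. To produce even a twofold gap, that stress would have to kill half the mutant cells within 60 minutes while sparing the wild type.

What would supply that much oxidant? We have no added peroxide, no phagocytes producing a respiratory burst, and no substantial peroxide source in barbital, gelatine or dextrose. The mutant retains superoxide dismutase and peroxiredoxins such as AhpC, which deal with low endogenous oxidant levels. Catalase matters most under a substantial peroxide challenge, and loss of viability from oxygen alone generally takes hours. We also need the cells only to survive briefly in this buffer, without growing. Background killing should therefore be small for both strains, and a parallel tube of each with heat-inactivated serum would confirm that the decline is due to complement.

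So, if KatA makes no difference to complement attack, we predict that mutant and wild type will decline at about the same rate. With each expressed as a percentage of its own time-zero count, their survival curves should overlap within experimental scatter at 15, 30 and 60 minutes. If the late samples fall below the detection limit, the earlier ones will carry the comparison.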